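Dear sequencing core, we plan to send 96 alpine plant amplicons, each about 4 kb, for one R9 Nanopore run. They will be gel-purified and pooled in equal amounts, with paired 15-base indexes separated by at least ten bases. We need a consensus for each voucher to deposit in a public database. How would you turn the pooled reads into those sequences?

Thanks for the details. Short by-products often swamp amplicon runs, but your gel purification should deal with them.

The delicate part is recovering each sample's identity from a badly copied label. The more damage a sorting rule forgives, the more often it accepts something that belongs elsewhere, so the pile grows while its purity falls.

In your pool, permitting four edits might nearly triple the assigned reads while putting several taxa under one voucher. Probably for that reason, you could deposit around 80 errors per sequence, where two edits would leave fewer than ten. Those are averages from limited evidence.

Even well-spaced dual indexes and a polished consensus don't protect a permissive search, so we would demand both indexes within two edits. We'd run long enough to leave 100 or more filtered reads per voucher. Any with fewer than 30 would be retried at three edits, and resequenced if still short. Please send independent sequences for a few vouchers, so that we can subsample their reads and find where extra depth stops helping.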